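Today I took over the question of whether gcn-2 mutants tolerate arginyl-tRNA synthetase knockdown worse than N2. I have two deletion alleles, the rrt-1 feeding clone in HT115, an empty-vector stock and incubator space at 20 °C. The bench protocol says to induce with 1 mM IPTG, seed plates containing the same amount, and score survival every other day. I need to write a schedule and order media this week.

What stands out is 1 mM IPTG paired with an essential target. That recipe is meant to remove as much function as possible, whereas I need a stress that N2 can partly withstand. GCN-2 can probably cushion a moderate shortage of charged tRNA, but not a drastic one. With full induction, I could spend a month producing identical curves and wrongly dismiss the gene. The schedule therefore starts with a dose pilot.

I will grow both bacterial stocks overnight in LB containing 50 µg/mL ampicillin and 10 µg/mL tetracycline, then drop the tetracycline for the subculture. My main candidate is 0.25 mM IPTG, flanked by 0.1 and 1 mM. Every culture gets three hours of induction and is adjusted to the same density. Those concentrations are for liquid, so I must work out the agar myself. I will match it to the cultures at first, because our standard plates might bring back strong silencing.

Worms go on as late L4s to avoid larval arrest. I want the condition that costs N2 around a sixth of its life. If it costs nearer two fifths, the genotype difference may disappear. Too few doses have been explored for me to assume 0.25 mM is best, and any second clone will need its own pilot.

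For the main run, N2 and both alleles go on RNAi and equally induced vector, at two doses if space permits. I expect mutants to fall short by only about 10–15%, so I will budget at least a hundred animals per group. I will compare each treated allele with N2 by log-rank test, then compare 1 − (mean lifespan on rrt-1 / mean lifespan on vector) across strains. Spare plates will supply RNA for a qRT-PCR check that knockdown is similar.

Early, simultaneous deaths will send me to less IPTG, and no response in any strain will send me to more.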